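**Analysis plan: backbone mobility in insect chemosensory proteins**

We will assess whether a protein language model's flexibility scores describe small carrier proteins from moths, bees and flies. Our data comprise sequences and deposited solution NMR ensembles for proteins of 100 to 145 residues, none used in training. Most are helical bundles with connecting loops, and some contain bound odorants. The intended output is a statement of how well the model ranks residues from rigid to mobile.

A quick correlation with RMSD would credit the model with understanding mobility when it might only distinguish helices from their connecting loops. Adjusting for disorder would leave that contrast intact.

**Primary comparison.** The model must outperform PSIPRED predictions coded as helix = 1, strand = 2 and coil = 3. For each protein, we will subtract this baseline's Spearman correlation from the model's. Success requires a positive median difference and a significant Wilcoxon signed-rank test.

**Scoring.** Reference values will be per-residue RMSDs averaged across sliding ten-residue superpositions. Ties will receive average ranks. We will also score a disorder predictor and DynaMine, expressed as 1 − S². Any partial correlations will control for secondary structure.

**Upper reference.** We will report the fractions reaching 0.6 (very good) and 0.7 (excellent). These landmarks are uncertain for this family, so we will check them by running CABSflex on one conformer per protein.

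**Interpretation.** Strongly negative cases will be examined for disulfides and ligands. We will make no claims about amplitudes or timescales, which require data such as relaxation measurements.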